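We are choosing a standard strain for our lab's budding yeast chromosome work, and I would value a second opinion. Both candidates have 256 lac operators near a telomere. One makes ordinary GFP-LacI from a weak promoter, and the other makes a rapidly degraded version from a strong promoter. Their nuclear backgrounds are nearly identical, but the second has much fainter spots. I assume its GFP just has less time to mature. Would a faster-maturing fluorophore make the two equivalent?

Your images record two pools: free protein makes the background, while protein held on the operators makes the spot. Binding fills those operators, and both dissociation and degradation empty them. In rate constants, Kd,app = (koff + kdeg)/kon. Since LacI's koff is small, rapid turnover can greatly reduce occupancy at an unchanged free concentration.

A faster fluorophore would not refill those sites. Expect maturation to account for less than twofold, whereas the whole degron penalty can exceed tenfold. I would adopt the stable, weak-promoter strain and confirm the choice as follows.

First, image both variants over a range of expression with identical settings, using unlabelled cells to correct for autofluorescence. Next, integrate each background-subtracted spot and a nuclear ring around it, and plot one against the other for each variant. If turnover is limiting, the degraded version will need more background to reach the same spot intensity. Use that measured difference, because the evidence covers only one degron and direct interference with binding remains possible. Finally, settle on the lowest stable expression that brings spots near their plateau.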